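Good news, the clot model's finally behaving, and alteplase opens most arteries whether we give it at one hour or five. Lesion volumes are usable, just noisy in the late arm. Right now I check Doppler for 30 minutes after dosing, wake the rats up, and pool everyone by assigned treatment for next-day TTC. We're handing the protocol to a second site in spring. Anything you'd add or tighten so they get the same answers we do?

The main thing I'd add is a measure of bleeding and swelling. Opening an artery at five hours reperfuses damaged vessels, so some of your late-arm noise may be hemorrhagic transformation and edema, which TTC volume alone won't separate out. Perfuse with saline, photograph both faces of each slice before staining, and grade bleeding blind as none, petechial or parenchymal hematoma. Report edema-corrected infarct volume and hemispheric swelling separately. Your existing photographs may already show whether the outliers bled.

I'd also extend the Doppler recording. Thirty minutes may only reach the end of the infusion, missing slow opening and reocclusion. Try 60 to 90 minutes in a subset, with matched anesthesia across arms, and recheck flow before collection. Define occlusion and reperfusion numerically, for example a drop of at least 70% and sustained recovery to above 50% of baseline. Take a reading just before dosing too, since five hours allows more spontaneous lysis.

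Keep assigned treatment as your primary analysis, with vehicle controls at both times, and show reperfusion status as a secondary breakdown. In hypertensive rats, reflow around six hours can itself give larger next-day infarcts than staying occluded, so a late arm that exceeds vehicle needn't mean alteplase toxicity or poor technique. This varies between labs and may not apply to your model, so check whether your largest late lesions are in the rats that reopened. Randomize after confirming occlusion, fix exclusions in advance, and necropsy and report every early death. Otherwise, sites that lose different numbers of severe strokes will get different answers from their survivors.

For the handover, be most exact about the clot: donor blood, tubing diameter, incubation, storage, washing, length and catheter position. Then specify strain, supplier, sex, age, anesthetic, temperature control and alteplase preparation, dose and infusion rate. Have both sites log blood pressure and glucose, which affect bleeding, and use the same TTC conditions, such as 2 mm slices in 2% TTC for 15 to 20 minutes at 37°C.

Before spring, film the procedure and have their surgeon train with you. Ask them to run six to eight rats each with vehicle and one-hour alteplase against agreed ranges for recanalization, volume and mortality, then have one blinded reader score both sites' images.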